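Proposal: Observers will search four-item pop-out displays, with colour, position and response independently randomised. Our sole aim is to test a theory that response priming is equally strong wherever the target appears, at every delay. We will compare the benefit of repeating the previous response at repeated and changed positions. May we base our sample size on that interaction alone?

Review: A spatial claim resting on a single delay gave me pause, since the pattern may differ at others. Response priming can seem tied to position one trial back while older responses help elsewhere. Anyone claiming strict specificity therefore needs several lags, and a graded model tested against both extremes.

That error, however, requires concluding that transfer never occurs. Your theory predicts equality at every delay, so an inequality at lag one refutes it, whatever happens later. Go ahead: choose the smallest interaction that would matter, power the study for it, and report it with its confidence interval.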